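Can an antibody miss its target while the control stains well?

Trypanosomes are parasites with a dense protein coat. After warm formaldehyde fixation, the coat still stains, but some proteins beneath it do not, probably because the coat becomes crosslinked into a roof over them.

The receptor Siglec-1 grips sugars on its own cell. One antibody underreports it until an enzyme trims those sugars away, although a second antibody barely notices the difference. In each case, access varies from site to site.

**Exercise**

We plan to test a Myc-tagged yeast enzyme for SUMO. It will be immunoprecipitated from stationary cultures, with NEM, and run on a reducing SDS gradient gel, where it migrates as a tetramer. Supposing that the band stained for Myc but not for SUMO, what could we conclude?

**Solution**

The target is being sought inside an assembly, where close neighbours can shut a probe out. The adjoining subunits resemble the coat or sugars, and Myc resembles the control that stains regardless. Calling the tetramer unmodified could therefore be a false negative.

SDS-resistant oligomers can keep SUMO hidden on blots that other antibodies read normally. This is known from kinases and needs checking here. Incubate portions in reducing 2× SDS loading buffer, trying 5–60 minutes at 95°C, until monomer replaces the tetramer. Probe these beside the original preparation. A new band carrying both SUMO and Myc would support masking. A blank counts only if dissociation succeeded and a SUMO-positive control stained.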